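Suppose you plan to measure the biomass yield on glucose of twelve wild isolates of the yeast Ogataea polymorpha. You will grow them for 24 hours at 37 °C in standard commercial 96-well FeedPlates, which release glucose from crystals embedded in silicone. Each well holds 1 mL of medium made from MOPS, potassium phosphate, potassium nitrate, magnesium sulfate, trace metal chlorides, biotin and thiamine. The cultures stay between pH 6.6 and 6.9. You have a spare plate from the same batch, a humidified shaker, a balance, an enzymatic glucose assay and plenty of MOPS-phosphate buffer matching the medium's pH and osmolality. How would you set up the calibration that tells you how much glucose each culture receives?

The yield needs the mass of glucose delivered over 24 hours, and growing cultures consume that glucose as it appears. Delivery therefore has to be measured in cell-free wells, and the issue is whether the spare plate will behave the same way with buffer as with medium.

Release depends on water entering the silicone, dissolving the crystals and opening paths outward. Temperature, osmolality and pH can all be matched here. A small uncharged species such as ammonia could penetrate silicone and alter release despite that matching, but the nitrogen source is nitrate, and glucose-limited cells should assimilate nearly all the ammonium they make from it. The remaining salts should stay largely outside the polymer, and the vitamins are very dilute. The cultures also hold a narrow pH range, so I see no good reason to reject the buffer.

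The enzymatic assay actually reports a coloured product or reduced cofactor. Reducing metabolites or metals could distort that signal, but clean buffer contains neither, and standards made in the same diluted buffer cover any effect of MOPS or phosphate. Glucose anomers should equilibrate readily in warm phosphate.

That signal gives concentration, however, so water loss looks exactly like extra release. Humidification reduces evaporation at 37 °C without abolishing it, and the matrix takes up some water too. Assuming a final volume of 1 mL would overstate delivery and understate yield. An early burst would likewise make a single nominal rate misleading, which measuring cumulative release avoids.

I would fill the spare plate with 1 mL of sterile matched buffer per well and run it beside the cultures with the same seal and shaking. I would harvest six separate wells, spread across the plate, at each of 0, 2, 6, 12 and 24 hours, and use the mean amount released at 24 hours as each culture's supply. My two precautions are to weigh the recovered liquid to obtain its actual volume, and to assay the final culture supernatants so that unused glucose is subtracted when calculating yield. I am fairly confident that this buffer calibration will transfer to these cultures.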